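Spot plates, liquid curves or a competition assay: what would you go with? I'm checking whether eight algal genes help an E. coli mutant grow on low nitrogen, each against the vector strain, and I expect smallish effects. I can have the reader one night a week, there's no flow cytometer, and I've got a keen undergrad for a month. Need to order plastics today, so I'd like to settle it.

I'd go with liquid curves. Spot plates rarely resolve small differences, and eight competitions without a cytometer mean a lot of colony counting. Order ten sterile, clear, flat-bottom 96-well plates with lids, plus reservoirs, tips, culture tubes and about 200 Petri dishes for transformations and follow-up.

Fill the outer wells with water and use the inner 60. That fits six independent transformants per gene, nine vector cultures and three blanks. Randomise positions each week. Use the first night as a pilot and the other three as replicates, comparing each gene with the vector on the same plate, with night as a blocking factor and Dunnett's correction.

In the pilot, try nitrogen-free M9 with 0.4% glucose (glycerol for an arabinose promoter) and 0.5, 1, 2 and 4 mM ammonium chloride, alongside the usual 19 mM. Pick a level that clearly limits yield, and check that growth finishes within your slot. Preculture in minimal medium, wash without nitrogen, start at OD600 0.01 and read about every six minutes with shaking. Keep induction modest, since expression burden can swamp a small benefit.

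Also use the pilot to compare the vector strain with the plasmid-free mutant and an unrelated or inactive insert, all without antibiotic. An empty vector occasionally harms its host in a way that cloning relieves, which could make all eight genes look helpful. If only the vector strain grows poorly or dips early on a linear plot, use that insert as your control throughout.

Choose your main readout before the replicates. At these concentrations, ammonium mostly sets final yield, so a gene that improves uptake affinity may show nothing. If you expect a rate effect, a poor nitrogen source relevant to the mutation may reveal it better. Between reader nights, your undergrad can measure yields in tubes and test promising genes at full nitrogen to see whether the benefit is specific.

Keep competition for the best one or two genes, or as the fallback if differences are below roughly 5%, because small advantages accumulate over transfers. Mix 1:1 with the vector strain, dilute 1:100 daily for three to five days, and plate at the start and end. You'll need a distinguishable marker, such as lacZ on X-gal, and a marker swap, so ask around for those strains now.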